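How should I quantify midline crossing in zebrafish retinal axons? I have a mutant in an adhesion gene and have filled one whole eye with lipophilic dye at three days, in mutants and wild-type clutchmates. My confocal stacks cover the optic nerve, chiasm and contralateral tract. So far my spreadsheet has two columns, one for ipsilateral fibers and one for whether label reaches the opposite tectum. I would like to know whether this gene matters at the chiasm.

Add a column for the bundle's greatest width after the chiasm divided by its width at the chiasm. If many axons stop at the midline and the others cross properly, you will see no ipsilateral fibers and a labeled tectum. Both existing columns would call that fish normal, although its tract thins after crossing.

Hide the genotypes, orient the stacks alike and measure at right angles to the bundle. Decide from a few wild types where the edges lie and where to stop searching. Stop before the tract splits into branches or arborizes, since width becomes unreliable there. Score all good fills, even those with tectal label. A bundle that ends entirely at the midline gets zero, while one that never gets there goes in a separate count.

If mutants score below clutchmates, look for tips at the midline, and check whether a broadened chiasm alone explains the difference. Keep your ipsilateral column for misrouting.

This ratio is borrowed from the frog optic tract turn, so establish your own wild-type baseline. It will not give you a percentage of stalled axons.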